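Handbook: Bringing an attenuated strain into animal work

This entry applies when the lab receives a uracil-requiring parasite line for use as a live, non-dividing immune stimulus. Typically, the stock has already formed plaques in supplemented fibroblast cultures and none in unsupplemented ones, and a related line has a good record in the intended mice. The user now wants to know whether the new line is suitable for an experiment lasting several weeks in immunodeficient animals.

First establish how little uracil the line needs. A plaque test detects revertants, but an unreverted line may divide slowly on traces and kill an immunodeficient host.

1. Run a reference auxotroph that the intended mice tolerate alongside your stock. This comparison matters most, because related lines can differ by tens of times in their requirement.
2. Filter freshly released parasites and wash them twice, so that carried-over uracil cannot support growth.
3. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse. This gives the vacuoles a common starting time.
4. Give duplicate cultures zero uracil or twofold steps from 0.25 to 512 µM. The low concentrations reveal what the plaque test skips.
5. Count parasites in 50 random vacuoles per culture at 32 hours, since direct counts detect even limited division. Perform three independent experiments.
6. Plot mean parasites per vacuole against concentration. Note the first rise above the zero control and the plateau, widening the range if necessary.
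7. Assume slow replication in mice if growth begins at low micromolar levels or far below the reference. Choose the more stringent line when non-replication is essential.
8. Pilot the actual dose and genotype for at least four weeks, with wild-type controls and humane endpoints, because no safe cutoff has been validated.
9. Count extracellular parasites and infected cells through day 12, as early samples can miss expansion. Calculate net doublings as log2(recovered/inoculated).
10. Reculture recovered parasites with and without uracil. Growth without it indicates reversion, whereas expansion with continued dependence points to rescue.
11. Measure serum IFN-γ, IL-12 and IL-10, because mice with low burdens can still die, apparently from inflammation.

The evidence is limited to high intraperitoneal doses on one mouse background, and rescue by host uracil remains an inference. Repeat these checks for each new strain, dose or host.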